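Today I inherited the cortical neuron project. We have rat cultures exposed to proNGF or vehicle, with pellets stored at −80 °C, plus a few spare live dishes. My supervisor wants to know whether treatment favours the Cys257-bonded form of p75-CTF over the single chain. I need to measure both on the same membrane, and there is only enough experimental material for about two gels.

My instinct is to protect the bond by leaving reductant out. But p75-CTF prepared that way can streak up the lane and show hardly any monomer, probably because it is trapped in aggregates. I could mistake a shrunken denominator for abundant dimer. I will still lyse cold with protease inhibitors and 10 mM iodoacetamide, but I cannot count on thiol blocking to stop the streaking.

What I need is loading buffer with 1% β-mercaptoethanol, roughly 140 mM. The transmembrane link should survive that, while our ordinary 5% mix could erase it. Equimolar DTT is no substitute, as even 20 mM can reduce purified dimer.

That dose is only one lab's working value, so the spare dishes go first. I can build up dimer with 10 µM compound E for 16 hours, purely as a control, then try 0%, 1% and 5% in well-spaced lanes. I want clean bands around 25–30 and 50 kDa together. Once I have them, the real samples all get that buffer and identical heating and timing, and I will compare their ratios only with each other.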